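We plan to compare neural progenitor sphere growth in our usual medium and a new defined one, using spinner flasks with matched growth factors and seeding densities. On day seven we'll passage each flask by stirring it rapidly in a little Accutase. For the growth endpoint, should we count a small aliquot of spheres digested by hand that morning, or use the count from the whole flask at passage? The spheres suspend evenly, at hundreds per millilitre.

Best answer: Most people would worry that an aliquot is unrepresentative, but a few millilitres of your evenly mixed culture will contain plenty of spheres.

I'd look harder at the fact that two differently treated groups must survive a rough procedure to be counted. If treatment affects survival, a recovery difference masquerades as a difference in abundance. Something comparable happens when protein-bound bacterial DNA is collected from one layer of an extraction. In some species, silenced regions look unbound, probably because their complexes go elsewhere.

Your collected layer is the stirred suspension. Should one medium leave cells easier to break, it would seem to support less growth, and you might reject it for the wrong reason. Viability wouldn't warn you, since disintegrated cells aren't scored.

Pluripotent aggregates can lose 30–70% of their cells during stirred dissociation after a medium switch, yet read over 80% viable. Neural spheres may or may not do so. Use the aliquot for growth, taking 3 mL while stirring and digesting it gently for the same time and at the same temperature as the flask. Then divide each flask's harvest by the total its aliquot predicts. Lower recovery in one medium would point towards shear sensitivity rather than excess digestion, and would be your cue to test gentler passaging before adopting it.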